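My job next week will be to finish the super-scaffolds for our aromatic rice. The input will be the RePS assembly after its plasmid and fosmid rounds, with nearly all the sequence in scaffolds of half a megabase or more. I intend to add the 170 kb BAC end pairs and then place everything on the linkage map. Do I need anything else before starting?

An end pair can skip a whole scaffold only if that scaffold is shorter than its insert. I would worry with 30 kb RePS rice scaffolds, where direct BAC linking can nearly double the span and intermediate links should come first. Mine will be at least three times the insert length or thereabouts, so pairs crossing a break will generally join true neighbors. There is no need to borrow links from a relative. I'll add the BAC pairs as planned, anchor to the map, and make my usual span and marker checks.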